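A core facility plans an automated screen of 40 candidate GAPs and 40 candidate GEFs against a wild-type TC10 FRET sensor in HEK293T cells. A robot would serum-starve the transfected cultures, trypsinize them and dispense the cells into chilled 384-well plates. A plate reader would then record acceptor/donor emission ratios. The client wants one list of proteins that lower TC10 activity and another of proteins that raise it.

Question 1. Which list would this workflow fail to deliver, and why?

It would fail to deliver the GAP list. In HEK293T cells, the TC10 sensor reads nearly fully active in fixed, attached monolayers, but at baseline once cells have been starved, trypsinized and chilled for a cuvette. The robot would be making that same kind of suspension and merely putting it in wells. Because a signal at its floor cannot fall, effective GAPs would be indistinguishable from ineffective ones, however many replicates were run. Detachment is the probable reason for the low reading, though the lack of serum might also account for it.

Question 2. How should the facility obtain that list?

It should read the cells in the wells where they grew. Seed them on poly-L-lysine-coated plates and transfect with sensor alone, sensor plus each candidate, or sensor plus p50RhoGAP. Do not starve them. At 48 hours after transfection, have the robot apply 1.0% formaldehyde in PBS for 15 minutes, wash twice with PBS and pass the plate directly to the reader. List the candidates that bring the ratio below sensor alone. The p50RhoGAP wells serve as the positive control, since this protein lowers the TC10 signal in such monolayers.

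Question 3. Should the other half of the library be switched too, for simplicity?

No. The high monolayer signal leaves GEFs little room to act, whereas several GEFs raise the low signal in suspension. Beginning 48 hours after transfection, withdraw serum for 6 hours in medium containing 2.0% bovine serum albumin. Follow with a PBS wash, brief trypsinization and resuspension in cold PBS, and keep the unfixed cells on ice until reading. Score increases over sensor-only cells processed identically. A GEF that depends on adhesion or serum could be missed, so absence from this list does not exclude a candidate. The facility should program two runs, sending GAPs through fixation in place and GEFs through the cold harvest.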